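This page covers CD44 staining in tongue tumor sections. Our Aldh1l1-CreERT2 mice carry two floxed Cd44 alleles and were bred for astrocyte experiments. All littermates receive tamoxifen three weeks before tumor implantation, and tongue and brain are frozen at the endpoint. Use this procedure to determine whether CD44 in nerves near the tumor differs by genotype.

1. Expect weaker nerve staining in Cre-positive mice. Tongue Schwann cells express Aldh1l1, so these nerves cannot serve as undeleted controls.
2. Co-stain Aldh1l1 and S100, and score a Cre reporter among SOX10-positive nerve cells when available. The precedent involves only one floxed protein and gives no recombination efficiency.
3. Select bundles by neurofilament, because selecting by CD44 would miss the most depleted ones.
4. Compare background-subtracted glial intensity against Cre-negative littermates. Use one average per animal, since its sections are not independent.
5. Anticipate leftover signal. The remaining fraction is roughly 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell share of signal, r is the fraction losing both alleles, t is time since deletion, and h is protein half-life.
6. If genotypes look alike, check brain induction and nerve recombination, because failed dosing or persistent protein can mimic sparing.
7. Require another driver or local manipulation before crediting astrocytes with a phenotype, because peripheral glia and liver may also be affected.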